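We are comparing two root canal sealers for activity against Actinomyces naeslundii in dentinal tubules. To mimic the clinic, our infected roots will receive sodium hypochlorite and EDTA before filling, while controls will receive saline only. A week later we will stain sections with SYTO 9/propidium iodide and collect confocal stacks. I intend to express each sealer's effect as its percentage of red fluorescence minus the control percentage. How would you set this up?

That subtraction could reward a sealer that kills nothing. Besides killing bacteria itself, hypochlorite can leave dentin staining red, especially when EDTA adds to the erosion. The signal tapers away from the canal like a diffusing antimicrobial, and your saline controls will lack it.

1. To isolate the sealers' effects, omit hypochlorite entirely. Before infection, instrument with saline, open the tubules with brief, sonically activated 17% EDTA, and flush with ultrapure water.
2. If you need the clinical sequence, add it as separate groups, including irrigation without sealer. Expect that their red percentages may be inflated.
3. Keep untreated infected and uninfected controls, and take sterile roots through every full sequence. Match acquisition settings, depths and root levels. Reports of this background are sparse, so these roots are your estimate of its size.
4. Zoom in and exclude stained matrix and tubule walls. If sterile roots still score as containing dead bacteria, declare the images confounded and culture the dentin.
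5. Otherwise, compare lumen-subtracted killing areas and green survivors at matching levels, treating both as exploratory.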